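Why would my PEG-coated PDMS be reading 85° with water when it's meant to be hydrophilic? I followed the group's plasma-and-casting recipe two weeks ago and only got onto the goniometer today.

If your recipe casts onto plasma-treated liquid PEG, suspect patchy transfer from too deep a layer. The skin probably needs its wrinkles resting on the dish floor to carry the PDMS. Mobile silicone chains also cover PEG over time, but a good coating should stay well below 85° at two weeks. Bare PDMS reads about 110°.

1. Soak a piece in deionised water overnight, blow it dry and measure immediately beside plain PDMS treated alike. A clear fall suggests buried PEG, so presoak before use.
2. If it stays high, make a fresh batch, draining the dishes inverted until 2.2 to 3.4 mg/cm² of PEG remains (20 to 30 μm). Cast on a closed, matte skin, then peel, rinse and measure several spots that day. High or scattered angles suggest poor attachment.
3. If fresh pieces fail too, check the chamber's base pressure and try half and double the plasma time.

In future, store pieces in water and measure at a fixed age. Record receding angles too, since they reveal PEG more readily.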